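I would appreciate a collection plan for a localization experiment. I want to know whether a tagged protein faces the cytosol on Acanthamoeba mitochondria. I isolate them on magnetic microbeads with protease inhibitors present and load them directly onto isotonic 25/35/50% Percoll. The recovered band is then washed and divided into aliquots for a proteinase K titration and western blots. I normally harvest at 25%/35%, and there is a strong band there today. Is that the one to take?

A gradient sorts mitochondria by the density they have during the spin, including any membranes clinging to them. When proteinase K is used beforehand, they can settle a step deeper, at 35%/50%, presumably because light fragments of other organelles have been clipped away. Your enzyme goes in after the band is recovered, so it cannot affect the separation. The beads do not change the interface either. Take your normal 25%/35% band.

Draw off about 2 mL, mix it with 12 mL of isotonic buffer, and pellet for 10 minutes at 15,000 g. Make sure the inhibitors are washed away, then resuspend gently and divide the sample.

Incubate your enzyme series for 10 minutes at room temperature, including one aliquot without enzyme and one with enzyme plus detergent. Stop on ice with 0.5 mM PMSF. Probe for the tag, a known surface protein and an intermembrane-space protein. If the tag disappears along with the surface marker while the internal marker persists, the tagged region is exposed to the cytosol.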